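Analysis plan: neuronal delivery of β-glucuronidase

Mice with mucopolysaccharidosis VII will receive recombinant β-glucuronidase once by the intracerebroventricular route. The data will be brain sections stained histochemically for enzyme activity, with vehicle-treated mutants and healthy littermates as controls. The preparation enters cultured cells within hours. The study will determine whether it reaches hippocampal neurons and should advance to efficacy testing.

The delivery decision will use only brains collected at 48 hours or later. Next-day sampling risks a false negative, because β-galactosidase given this way remains mainly perivascular for the first day and needs about two to show in hippocampal neurons, despite rapid uptake in culture.

That timing has narrow support and may differ for β-glucuronidase, so a pilot covering days two, three and four will set the endpoint. Neurons and vessels will receive separate scores. Staining confined to vessels will trigger later sampling before any dose increase or rejection of the candidate.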